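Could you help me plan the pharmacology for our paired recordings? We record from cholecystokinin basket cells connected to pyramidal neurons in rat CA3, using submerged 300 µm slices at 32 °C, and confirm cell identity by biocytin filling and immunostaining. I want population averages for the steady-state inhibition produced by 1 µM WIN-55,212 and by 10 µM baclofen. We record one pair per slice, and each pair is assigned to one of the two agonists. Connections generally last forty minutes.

Use conventional bath applications, and let each agonist reach its plateau. WIN's slow washout causes trouble when an input has to return to baseline for a second modulator. In that design, you could classify it with 1 µM for 2 minutes at 10-12 ml/min, then wash and verify recovery. Your pairs each receive one agonist in a fresh slice, so no baclofen measurement follows WIN in the same tissue. A short exposure would also probably miss the steady state you want.

1. Randomize the agonist assignments, spreading both across animals and recording days. Keep temperature, flow and vehicle concentration the same throughout.
2. Evoke a presynaptic action potential every 10 seconds and collect at least 5 minutes of stable baseline. Monitor series resistance, with an exclusion limit chosen beforehand.
3. In the WIN group, apply 1 µM for at least 10 minutes, continuing until successive averages stop declining. Measure the final few minutes with the drug still flowing.
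4. In the baclofen group, apply 10 µM for 5 minutes. Measure during minutes 3-5, after checking that the response has leveled off.
5. Check for rundown. Replace baclofen with 5 µM CGP55845 and look for recovery. For WIN, run vehicle recordings of matching duration. You may also finish with a CB1 antagonist such as AM251, since occupied receptors will affect no later test.
6. Calculate percent inhibition as 100 × (1 − mean plateau amplitude / mean baseline amplitude), including failures in both means. Summarize each group with a confidence interval, accounting for pairs from the same animal.
7. Fix the slice for identification. Clean the chamber and clean or replace the tubing after WIN, because it sticks to plastic.

Report the results as steady-state effects at these two concentrations in separate groups of connections.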